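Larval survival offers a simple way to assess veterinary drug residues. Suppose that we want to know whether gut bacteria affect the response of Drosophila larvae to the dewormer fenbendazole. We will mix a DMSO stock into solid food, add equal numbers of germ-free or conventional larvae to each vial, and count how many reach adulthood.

Set the solvent level before dosing any larvae, starting from 0.25% DMSO for both groups (250 µL of 400× stock per 100 mL). A recipe inherited from conventional flies can mislead: on sucrose, 2.5% DMSO kills young germ-free Oregon-R adults although their conventional counterparts tolerate it. Such deaths exaggerate a drug's toxicity.

Whether larvae share this sensitivity is unsettled, so first rear both groups to adulthood on 0%, 0.25% and your usual level, three vials each. Once solvent-free survival proves good, use a single level that the more vulnerable larvae tolerate.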